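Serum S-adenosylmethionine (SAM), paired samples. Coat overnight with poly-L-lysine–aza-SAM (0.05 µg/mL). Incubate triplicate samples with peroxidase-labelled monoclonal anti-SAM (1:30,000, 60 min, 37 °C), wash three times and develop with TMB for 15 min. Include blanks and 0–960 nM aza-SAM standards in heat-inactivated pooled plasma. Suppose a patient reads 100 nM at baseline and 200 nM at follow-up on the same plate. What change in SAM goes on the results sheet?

If the reported rise were wrong despite good blanks, standards and triplicates, the unseen step would be recognition: anything in serum that occupies the antibody lowers the colour and reads as SAM. Related metabolites are the obvious candidates, and an aza-SAM curve cannot expose them.

To explain this result, however, a competitor must change by 100 nM SAM equivalents between visits. S-adenosylhomocysteine, methylthioadenosine and adenosine usually circulate at roughly tens of nanomolar or less. Even at a generous 10% cross-reactivity, one would have to rise by about 1,000 nM. Methionine is micromolar, as ATP can be after release from blood cells, but methionine lacks the entire nucleoside, while ATP carries a negative triphosphate in place of the positively charged amino acid arm. Neither is likely to compete appreciably for a monoclonal selected to recognise SAM. A constant contribution would also cancel on subtraction.

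Calibration is the other blind spot. Residual SAM in the heated plasma would shift both readings equally, leaving their difference intact. Unequal affinity for aza-SAM and SAM would rescale both, but the analogue closely preserves SAM's shape, and this would affect the absolute nanomolar scale without creating a rise.

Both readings fall well within the standard range and share a plate, so the straightforward interpretation holds. The sheet should record an increase in serum SAM of 100 nM, from 100 to 200 nM, or twofold, as calibrated against aza-SAM.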